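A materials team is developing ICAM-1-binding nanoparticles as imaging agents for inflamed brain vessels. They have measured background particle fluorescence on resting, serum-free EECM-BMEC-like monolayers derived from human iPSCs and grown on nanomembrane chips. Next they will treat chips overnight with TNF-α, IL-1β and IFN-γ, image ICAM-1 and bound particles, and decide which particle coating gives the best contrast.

With covered fraction c, mean fluorescence is c·B + (1 − c)·M, where B is signal on cells and M is signal on exposed membrane. It represents cellular binding only when c approaches one.

Conventional ng/ml stimulation can violate that condition, because these barriers mostly fail near 25 pg/ml per cytokine and cells disappear at 50 to 100. Therefore, step through 0, 1, 10, 25, 50 and 100 pg/ml, verifying live coverage across each membrane first. Compare coatings where coverage holds and ICAM-1 rises, probably near 10 pg/ml. Evidence beyond one line is lacking, so trust your own titration.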